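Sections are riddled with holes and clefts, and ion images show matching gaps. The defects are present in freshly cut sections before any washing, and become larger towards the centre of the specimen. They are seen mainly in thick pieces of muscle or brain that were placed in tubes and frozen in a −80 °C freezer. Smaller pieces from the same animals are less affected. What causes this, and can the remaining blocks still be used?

This is almost certainly ice crystal damage from slow freezing. Air in a −80 °C freezer removes heat poorly, and the tube adds insulation, so large crystals grow and leave holes when the section thaws. The centre of a thick piece freezes slowest, which explains both the gradient and the better small pieces. Partial thawing in storage can add to the damage, but cutting faults fit poorly, as they usually give parallel chatter or scores along the cutting direction.

The damage is permanent, but the blocks may still be useful. Cut a test section from each, stain it with H&E, and judge whether the structures you need survive. Use the smaller pieces first, then the outer parts of the large ones. Regional comparisons at around 100 µm or coarser may be reasonable if you mask the holes and the groups are similarly affected, but don't trust fine localisation, because growing ice also displaces solutes. Badly damaged centres are generally still suitable for homogenisation and LC-MS, provided they have stayed frozen. Thawing and refreezing can improve the appearance of muscle, but it moves and degrades analytes, so avoid it for imaging.

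Next time, trim tissue to about 5 mm thick or less, blot off surface liquid, and freeze it promptly before it goes into a tube. For muscle, use isopentane cooled with liquid nitrogen until it just begins to solidify, immersing for about 10 to 20 seconds. For whole rodent brain, use isopentane held at about −40 to −50 °C with dry ice for 30 to 60 seconds, since colder baths can crack it. Powdered dry ice is a good fallback for brain. Avoid plunging directly into liquid nitrogen, which forms an insulating vapour layer.

Let the isopentane evaporate with the tissue on dry ice, then wrap it in foil and store it at −80 °C in prechilled tubes. Chill the forceps too, as warm ones quickly thaw small pieces.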